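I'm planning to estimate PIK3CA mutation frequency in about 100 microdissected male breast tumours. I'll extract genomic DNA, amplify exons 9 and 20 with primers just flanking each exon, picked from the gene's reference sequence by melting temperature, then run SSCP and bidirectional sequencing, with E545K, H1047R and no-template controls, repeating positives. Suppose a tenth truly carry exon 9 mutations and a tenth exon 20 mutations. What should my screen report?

The reagent most likely to do a second job is the exon 9 primer pair. Melting temperature says nothing about uniqueness, and chromosome 22 carries a PIK3CA pseudogene spanning exons 9 to 13 at roughly 97% or greater identity. It includes the introns, so primers just flanking the exon will probably amplify both loci unless a 3′ end happens to fall on a difference. Exon 20 lies outside this duplication.

The resulting signal would be large. Every normal cell has two pseudogene copies alongside two gene copies, so up to about half the product could be pseudogene, and microdissection cannot remove it. Its differences include a base that reads as A1634C, or E545A, and a substitution with a single-base deletion near the end of the exon. These give extra SSCP bands and mixed traces resembling heterozygous mutations. A real heterozygous mutation meanwhile falls from half the product to about a quarter, or less with stromal contamination, approaching the limit of Sanger detection.

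The checks offer little protection. Both sequencing directions and repeat PCRs will reproduce a sequence that is really present, the no-template control will stay blank, and the mutant controls will still show their mutations. A genomic E545K control may also show the extra peak, which would be a useful warning. Fixative damage, if these are paraffin samples, could add false changes, but those are sporadic and should fail repetition.

As designed, the screen should report about 10% for exon 20 but a spuriously high exon 9 frequency, dominated by apparent E545A, potentially in most or all tumours. If SSCP treats the shared pattern as normal, the artefact will instead surface in whichever samples are sequenced, and some true mutations may be missed. The exon 9 primers should be redesigned with 3′ ends on gene-specific bases, checked against the whole genome, and shown to give clean wild-type sequence from normal DNA. Both exons should then read near 10%.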